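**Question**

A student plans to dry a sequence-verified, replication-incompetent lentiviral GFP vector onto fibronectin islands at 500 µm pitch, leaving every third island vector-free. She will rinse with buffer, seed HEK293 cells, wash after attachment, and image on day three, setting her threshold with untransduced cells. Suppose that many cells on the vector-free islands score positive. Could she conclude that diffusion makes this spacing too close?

**Model answer**

Autofluorescence is an unlikely explanation, since the threshold already allows for it.

The weakness is that a deposit is exposed to liquid and then assumed to be where it was laid. Liquids can overcome adhesion that seemed adequate in the dry state. Ionic liquids, for example, can push aside a thin carbon coating, so that droplets attributed to carbon actually rest on its support.

Her washes may similarly displace vector or weakly attached cells carrying it. This would exaggerate apparent diffusion, and she might sacrifice array density needlessly. The conclusion therefore doesn't follow.

With HEK293 cells, undisturbed vector stays largely where printed, and rinsing before seeding or after attachment can increase cross-contamination. This is a qualitative finding whose mechanism remains untested. She should seed an unrinsed dish, hold it still for 30 minutes at room temperature, and incubate it in the same medium. If rinsing is responsible, its vector-free islands should have a smaller fluorescent fraction than those of a rinsed dish from the same print run.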